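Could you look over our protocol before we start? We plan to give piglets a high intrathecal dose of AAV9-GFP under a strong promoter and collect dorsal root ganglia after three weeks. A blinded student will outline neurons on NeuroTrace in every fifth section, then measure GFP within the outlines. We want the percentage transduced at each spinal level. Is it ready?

Nearly. My hesitation is that a cell enters your count only if it still takes up a stain after a demanding treatment. Injured cells often stop making whatever we recognise them by, so the worst affected can go unseen. Virologists meet this when cells dying from a fluorescent reporter virus lose their glow and are scored as uninfected.

Your vulnerable signal is NeuroTrace, which labels ribosomal RNA. If the heaviest expressers lose it, your best-transduced levels will read too low, and the neurons you inspect will look reassuringly healthy.

I can't say that this happens in piglets, but after high-dose intrathecal AAV9-GFP in mice, some intensely fluorescent neurons lack NeuroTrace and some neurons are replaced by satellite cell nodules. Overexpression is a possible cause.

Keep the blinded outlining, then have your student search the GFP channel for unoutlined cells with neuronal size, shape and a nucleus. Add these positives to the numerator and denominator, and give the original figure alongside. Record clusters of small, packed nuclei separately, and score neighbouring hematoxylin and eosin sections blind. If you find lesions, state that your percentages refer to surviving neurons.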